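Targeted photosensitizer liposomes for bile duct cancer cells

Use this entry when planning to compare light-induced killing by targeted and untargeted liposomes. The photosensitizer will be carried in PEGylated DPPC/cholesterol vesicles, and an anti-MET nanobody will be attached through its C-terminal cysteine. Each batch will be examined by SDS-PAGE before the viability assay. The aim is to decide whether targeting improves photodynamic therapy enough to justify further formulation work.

Interpreting the viability assay depends on knowing what is on the vesicles. A seemingly routine preparation, with 15 minutes of TCEP at room temperature and 8 mol% maleimide lipid, can produce a conjugate heavier than intended. The likely cause is that the internal disulfide opens and its cysteines accept additional PEG-lipids. Whether this alters binding is unknown.

1. Formulate with 4 mol% maleimide-PEG2000-DSPE and 4 mol% methoxy-PEG-DSPE. The gel pattern looks nearer to one lipid per protein than at 8 mol% maleimide, although the true proportion is undetermined. Dropping to 1 or 2 mol% sacrifices yield.

2. Prepare the desalting column first, so that the protein does not wait in reductant.

3. Treat the nanobody with a 200-fold molar excess of TCEP for only 5 minutes at room temperature. This is the step to control most carefully, because gentler reduction weakens the heavy band. Fifteen minutes on ice also works. Both preserve efficient coupling at 8 mol% maleimide.

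4. Desalt and combine with the liposomes. Keep the protein loading moderate, since efficiency declines at the highest loadings even with 4 mol% maleimide.

5. On the first run, also reduce an aliquot for 15 minutes at room temperature and couple it to the same liposome batch. This control matters because the guidance rests on one nanobody's gel patterns, judged by eye.

6. Run both products beside free protein. A 15.6 kDa nanobody with one PEG-lipid should appear near 18.5 kDa. The heavy species runs near 25 kDa and the dimer near 30 kDa. Do not count lipids from these positions, because PEG can distort migration.

7. Settle the protocol before illuminating any cells. If neither product contains the heavy species, retain your usual reduction. If its share is equal in both, try gentler conditions still and investigate anomalous migration or reaction with amines. If its share rises with harsher treatment, make the therapy batches with the mildest reduction that couples well.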